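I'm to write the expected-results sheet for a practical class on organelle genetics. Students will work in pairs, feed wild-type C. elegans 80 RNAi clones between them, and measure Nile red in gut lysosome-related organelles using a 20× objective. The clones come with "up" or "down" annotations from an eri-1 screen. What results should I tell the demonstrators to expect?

My predictions would be borrowed from a system built to over-respond. It's tempting just to scale them down, in which case only effects near zero could stray across the line. But extra sensitivity may change the nature of a perturbation. Severe depletion could do the opposite of mild depletion, or a newly affected site could outweigh the usual one.

The annotations describe deep knockdown that extends to neurons, whereas the students will get a milder, narrower version. If I copy the arrows across, a pair who correctly find a bright "down" clone will be told they swapped their plates.

So the sheet will predict many weakened effects and, separately, a handful of opposite ones, possibly large. One in twenty is a rough guide on thin evidence, and I can't say which clones they will be. I'll supply stage-matched eri-1 worms alongside, with empty vector for each strain. A reversal will count when the two log2 effects have confidence intervals on either side of zero and another pair can reproduce it.

As an extension, those students can feed eri-1 the clone diluted with empty-vector bacteria. If depth is responsible, the wild-type direction should emerge. Otherwise, they should compare intestinal and neuronal knockdown.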